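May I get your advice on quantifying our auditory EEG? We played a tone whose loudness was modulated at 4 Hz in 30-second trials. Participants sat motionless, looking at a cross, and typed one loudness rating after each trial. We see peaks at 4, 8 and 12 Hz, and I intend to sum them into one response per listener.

Go ahead and sum them. Harmonics become suspect when people continuously rate a very slow stimulus, near 0.1 Hz, because the synchronized task can add peaks of its own. Your listeners stayed still through a fast modulation and answered afterward, so that cause is absent.

Average each listener's trials, then Fourier transform over whole cycles at predefined electrodes. At 4, 8 and 12 Hz, subtract the mean amplitude of nearby bins from the peak amplitude. Add the three corrected values, using the same harmonics for everyone.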